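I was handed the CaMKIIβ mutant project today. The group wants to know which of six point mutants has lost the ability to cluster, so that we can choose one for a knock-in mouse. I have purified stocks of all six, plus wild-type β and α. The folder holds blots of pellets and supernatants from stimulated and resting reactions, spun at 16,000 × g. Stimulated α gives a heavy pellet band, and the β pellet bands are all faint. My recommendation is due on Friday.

Wild-type β barely pellets on these blots, so the mutants have almost no signal to lose. That is what I should expect at 16,000 × g, which leaves most β clusters suspended, probably because they are smaller or looser than those of α. The heavy α band tells me the reagents worked, but it cannot tell me that β clusters were collected. I need new spins before choosing a mouse.

First I'll pre-clear every stock at 100,000 × g for 45 min at 4 °C. Anything gentler could leave old aggregates that would come down later.

Then I'll incubate 0.5 µM kinase for 5 min at room temperature in low-salt buffer, pH 6.4, with 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2. Each protein gets its own control at pH 7.4 with EGTA and no calcium, calmodulin or ADP. I'll keep α in separate tubes, since it can bring β down with it.

The change that matters is spinning equal volumes at 100,000 × g for 30 min at 4 °C. Some free holoenzyme will pellet, but my controls measure that, whereas I cannot calculate back clusters I never collected. Parallel reactions will go at 16,000 × g, with α as the positive control.

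I'll quantify pellet (P) and supernatant (S), then tabulate P/(P + S) for induced and control samples, plus their ratio. If the controls mostly pellet, I'll recheck the stocks and shorten the run.

Wild-type β should show an increase, though a smaller one than α. My candidate is a mutant that stays soluble at rest and repeatedly lacks that increase. One that responds only at high force still clusters, and one that responds at both probably makes large clusters. Size is only an inference here, and this force is not a proven optimum, so I'd like to image the candidate in neurons before we commit.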